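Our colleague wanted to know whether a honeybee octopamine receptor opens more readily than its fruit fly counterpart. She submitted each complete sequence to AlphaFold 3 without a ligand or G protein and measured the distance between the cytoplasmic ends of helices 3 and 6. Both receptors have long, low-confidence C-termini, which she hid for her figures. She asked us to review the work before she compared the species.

The comparison needs new predictions with the tails removed from the input. AlphaFold 3 can put a disordered tail into the empty G protein cavity, where it may hold the helices apart like a partner. An apparent species difference could therefore reflect which tail gets inserted more often. Low confidence does not prevent this, and hiding the tail moves no helices back.

She should first display the tails, count insertions, and compare opening with and without them. She should then cut both sequences just after helix 8, guided by related structures and the fall in pLDDT, and run 20 seeds with five models each. Helix 8 should still fold, and a nearby cut should give similar distances.

The size of the bias is not established, so she should compare each receptor's old and new distributions. Opening that vanishes implicates the tail. A species difference that survives is worth testing with a conformational sensor, although model frequencies do not measure how much time either receptor spends open.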